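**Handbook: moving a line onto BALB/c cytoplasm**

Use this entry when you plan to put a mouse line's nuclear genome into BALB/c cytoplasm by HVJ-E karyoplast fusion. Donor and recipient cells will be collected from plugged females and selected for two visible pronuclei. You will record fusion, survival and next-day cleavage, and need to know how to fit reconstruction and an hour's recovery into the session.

An unfertilized mouse oocyte can resume meiosis while recovering from spindle transfer, and in some labs injecting sperm beforehand gives better fertilization. Cells with two pronuclei from mated females are already fertilized. None will be waiting for sperm, so follow the standard pronuclear transfer routine.

1. Place the zygotes in our usual medium with cytoskeletal inhibitors, which lets the membrane pinch off without tearing.
2. Open the recipient's zona and remove both pronuclei, so that its nuclear genome is not retained.
3. Aspirate both donor pronuclei with minimal cytoplasm, to limit the mitochondria carried along.
4. Touch the karyoplast briefly to HVJ-E and seat it under the recipient's zona, since fusion requires membrane contact.
5. Wash thoroughly, because residual inhibitors interfere with cleavage.
6. Allow the hour's recovery in KSOM, then record fusion and survival separately to distinguish the two kinds of loss.
7. Culture overnight, and report two-cell embryos as a fraction of the fused survivors.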